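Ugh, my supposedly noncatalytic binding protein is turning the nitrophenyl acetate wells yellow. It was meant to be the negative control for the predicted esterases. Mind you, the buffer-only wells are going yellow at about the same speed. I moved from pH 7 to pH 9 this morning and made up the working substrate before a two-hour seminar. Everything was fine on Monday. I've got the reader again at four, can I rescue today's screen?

Yes, you can very likely rescue it. Nitrophenyl acetate hydrolyses spontaneously, much faster at pH 9, and yours had a two-hour head start. Since buffer alone yellows at the same rate, there's no sign that your binding protein is doing anything.

Discard the working solution and go back to Monday's pH 7 buffer. Make a fresh 50 to 100 mM stock in dry acetonitrile or DMSO, and dilute it only just before use, keeping Monday's final substrate and solvent concentrations. Set up a new plate with fresh protein, add substrate last at the reader, and follow 405 nm every 20 to 30 seconds for ten minutes. Include triplicate blanks, your binding protein and a known esterase if you have one, then subtract the blank slope.

Before four, mix fresh substrate with pH 7 buffer in a tube. It should stay nearly colourless for ten minutes. Immediate yellow suggests hydrolysed stock or solid, so try another bottle, while steady yellowing means you should remake the buffer and check its pH.

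If you need more alkaline conditions, pH 7.5 to 8 is usually manageable with short reads. Use nitrophenol standards at each pH, because only about half the product is in its yellow form at pH 7.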